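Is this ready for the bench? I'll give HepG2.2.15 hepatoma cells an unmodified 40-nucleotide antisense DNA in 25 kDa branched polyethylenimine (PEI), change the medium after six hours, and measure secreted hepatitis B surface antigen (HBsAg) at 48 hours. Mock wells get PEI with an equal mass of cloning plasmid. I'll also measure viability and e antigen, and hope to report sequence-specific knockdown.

Your mock differs from the treatment in physical form as well as in information. When a control imposes a different burden, responses to the burden masquerade as specificity. Yeast with disturbed lipid synthesis show this: α-synuclein forms spots and soluble fluorescent protein doesn't, but give the fluorescent protein a membrane anchor and it forms spots too.

Your plasmid resembles that soluble control. It matches the DNA mass but not the length, so you could report knockdown from a sequence that does nothing.

With branched PEI, DNA of 30–40 nucleotides can reduce secreted HBsAg by 50–60% without targeting. Plasmid complexes don't, and neither does PEI or oligonucleotide alone. Viability and e antigen may not warn you, because both can stay normal.

Replace the mock with an unmodified, single-stranded, non-targeting 40-mer at the same dose and PEI-to-DNA ratio. If it reads 40% of untreated and your antisense reads 30%, specific knockdown is only 25%. Check viral RNA against that control, then confirm with another carrier.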